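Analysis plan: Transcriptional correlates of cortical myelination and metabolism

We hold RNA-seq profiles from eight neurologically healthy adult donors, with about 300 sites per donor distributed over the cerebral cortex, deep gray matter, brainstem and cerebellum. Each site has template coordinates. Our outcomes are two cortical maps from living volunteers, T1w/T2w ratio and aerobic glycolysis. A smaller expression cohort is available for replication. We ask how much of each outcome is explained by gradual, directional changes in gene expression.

We will estimate the gradients from all sampled structures and restrict to cortex only at surface projection. Although both outcomes are cortical, cortex alone offers little expression contrast. Partial least squares (PLS) maximizes covariance with position, so differences among structures can help define axes that also cross the cortex.

Preparation. Donor correction will span all structures together, preserving the differences among them. The predictor matrix X will hold centered expression. The response Y will hold standardized |x|, y and z, so that mirror-image sites share a position.

Model selection. Within a 70% training split, repeated tenfold cross-validation of coordinate prediction will determine the number of components. We anticipate three. We will report per-coordinate R² and error in millimeters for the remaining 30% and for donors left out in turn.

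Scoring. After refitting on every site, we will compute T = XR from the rotation matrix R and inspect the scores for rostral-caudal, dorsal-ventral and medial-lateral organization.

Projection. Cortical scores will then be interpolated to the surface with distance weights, using the smoothing that best predicts omitted scores. One parcellation will serve for averaging both scores and outcomes.

Primary analysis. Each outcome will be modeled as b₀ + b₁T₁ + b₂T₂ + b₃T₃ + error. Spin tests and a baseline containing only coordinates will address agreement due to smoothness and location.

Control. The expected benefit rests on a single atlas, so we will repeat the procedure with cortex-only PLS and bootstrap the change in R². We will also subsample the whole-brain set to the cortical sample count, separating anatomical coverage from sample size.

Replication. We will refit using genes common to both cohorts, score the second cohort, and correlate regional values. The third gradient is likely to agree least well.

Scope. Conclusions will concern adults and these two outcomes. Any developmental origin will be presented as interpretation.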